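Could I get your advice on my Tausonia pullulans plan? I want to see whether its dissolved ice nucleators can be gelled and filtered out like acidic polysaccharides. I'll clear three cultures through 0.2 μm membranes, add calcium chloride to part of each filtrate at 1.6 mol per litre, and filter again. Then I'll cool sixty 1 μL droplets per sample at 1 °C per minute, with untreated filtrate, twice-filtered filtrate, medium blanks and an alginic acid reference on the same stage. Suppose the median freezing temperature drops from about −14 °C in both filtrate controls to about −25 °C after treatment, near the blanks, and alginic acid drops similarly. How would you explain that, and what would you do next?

The number that stops me is 1.6 mol per litre. Calcium chloride gives three ions per formula unit, and at that strength it lowers the melting point by roughly 11 to 12 °C. Nucleation temperatures usually fall at least as far. The salt passes through your second filter, so it could explain the whole shift from −14 to −25 °C with every nucleator still present.

Do the controls help? Twice-filtered filtrate only checks for membrane losses, and alginic acid would freeze later in brine whether or not it was removed. Landing near the blanks means little unless they contain the same salt. So I'd explain the drop as a solute effect, with gelation still untested.

Next I'd freeze salted filtrate without the second filtration, alongside salted blanks. Then I'd dialyse the filtered and unfiltered portions back into the same dilute medium, with untreated filtrate as a recovery control. If both return to about −14 °C, little was removed. If only the filtered portion stays inactive, wash the membrane with EDTA, desalt, and look for the missing activity there.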